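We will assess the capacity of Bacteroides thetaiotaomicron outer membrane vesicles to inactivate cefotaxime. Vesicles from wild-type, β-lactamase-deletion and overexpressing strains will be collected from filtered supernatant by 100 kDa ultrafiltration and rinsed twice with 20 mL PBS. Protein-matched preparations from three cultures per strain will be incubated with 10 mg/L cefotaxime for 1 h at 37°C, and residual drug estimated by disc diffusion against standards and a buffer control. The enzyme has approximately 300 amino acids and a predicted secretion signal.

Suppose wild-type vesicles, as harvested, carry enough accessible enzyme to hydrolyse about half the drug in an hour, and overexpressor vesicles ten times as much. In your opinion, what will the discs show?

Following the enzyme first, a protein of roughly 33 kDa could pass through your 100 kDa membrane if it were free in solution. You would lose that soluble pool during rinsing, but the activity you describe is carried by vesicles, which are retained. PBS would have to strip off most of it to change the outcome, and that is unlikely with such a mild wash.

The drug should survive an hour in buffer well, and its hydrolysed form is inactive, so the discs report intact cefotaxime. However, nothing stops the reaction at one hour, and any vesicles loaded onto a disc will keep working. To erase the wild-type zone, they would probably need contact with the drug for a few more hours. Cefotaxime leaves a wet disc in roughly tens of minutes, while the much larger vesicles stay in or near it. I would therefore expect some extra loss, making the wild type look somewhat more active than it was. Removing vesicles through a small centrifugal filter at one hour, with standards treated alike, would tighten that estimate.

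Finally, 10–20 μL at 10 mg/L puts only 0.1–0.2 μg on a disc. That is enough for a highly susceptible indicator, such as a sensitive E. coli, but zones will be modest. Diameter follows roughly the logarithm of the dose, so halving the drug will not halve the zone.

I expect the deletion vesicles to give essentially the same zone as buffer. Wild-type vesicles should give a zone roughly a few millimetres smaller, corresponding to about 5 mg/L or somewhat less. Overexpressor vesicles should give no zone beyond the disc, since even first-order kinetics gives ten half-lives and leaves about 0.01 mg/L. Report that as below your detection limit, because the discs cannot measure the tenfold difference in activity.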